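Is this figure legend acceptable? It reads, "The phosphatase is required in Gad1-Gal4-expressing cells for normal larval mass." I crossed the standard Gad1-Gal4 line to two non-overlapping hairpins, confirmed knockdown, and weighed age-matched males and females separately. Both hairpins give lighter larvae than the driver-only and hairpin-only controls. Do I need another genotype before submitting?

Your legend is fine as written. Extra crosses become necessary when agreement between VGAT-Gal4 and Gad1-Gal4 is offered as proof of a shared GABAergic site. Their larval patterns differ and are only partly GABA-positive, and the usual VGAT-Gal4 includes the growth-regulating insulin-producing cells, which must then be tested and subtracted however normal insulin signalling appears. You used only Gad1-Gal4, which leaves those cells out, and your claim names the driver. Two hairpins with parental controls support that claim, so submit it.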